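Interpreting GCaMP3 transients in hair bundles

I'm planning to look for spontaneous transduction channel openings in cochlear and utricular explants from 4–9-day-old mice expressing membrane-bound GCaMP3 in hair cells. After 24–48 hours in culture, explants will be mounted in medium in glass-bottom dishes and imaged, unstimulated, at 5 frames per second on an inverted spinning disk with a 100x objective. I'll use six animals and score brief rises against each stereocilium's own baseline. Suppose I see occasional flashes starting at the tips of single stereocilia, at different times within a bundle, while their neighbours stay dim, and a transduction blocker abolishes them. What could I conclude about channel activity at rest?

Let's start with what makes a tip light up. Transduction channels sit at the tips of the shorter stereocilia and admit calcium, and membrane-bound GCaMP3 reports that entry locally. A flash that starts at a tip and disappears with a transduction blocker fits that route well.

We should ask whether unstimulated really means at rest, since convection or vibration in the dish could deflect the bundles. But stereocilia are linked and closely spaced, so flow acts on the bundle as a whole. If it were driving the signals, we'd expect several stereocilia to brighten together, probably along with nearby bundles. To explain isolated flashes at different times, it would have to be so weak that it merely nudged the odds of random opening. That could shift the rate a little, but it is an unlikely source of the events in a still dish.

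We might also wonder whether a stereocilium drifting into focus could mimic a flash at 100x. That would tend to change its neighbours too, and it would persist under the blocker, so it doesn't fit either.

Then we have to consider what we can resolve. Each frame spans 200 milliseconds and GCaMP3 is slow, while channels can open for a millisecond or less. We'll miss many brief openings, and a visible flash may represent a long opening or a burst. This limits what we can count, but doesn't undermine where the calcium came from.

So we can reasonably conclude that transduction channels open spontaneously at rest in these cultured neonatal hair cells, admitting calcium into individual stereocilia without activating the whole bundle. We can report the frequency and location of detectable events, though we shouldn't equate each with one channel opening, convert them to an open probability, or assume that dim stereocilia lack working channels.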